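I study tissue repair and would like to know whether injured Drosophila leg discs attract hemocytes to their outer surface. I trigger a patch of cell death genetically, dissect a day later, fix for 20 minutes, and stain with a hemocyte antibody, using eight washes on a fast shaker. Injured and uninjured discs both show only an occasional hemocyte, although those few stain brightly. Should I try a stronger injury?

Keep the injury as it is until you have tested the handling. Discs carry a variable load of loosely attached hemocytes, while recruited ones appear to spread and hold on. Your shaker may be removing both. Dropping the washes altogether would bury any recruitment in background, so you need the range in between.

This approach comes mainly from Myc-driven cell competition, and even there labs differ in their findings. Use these steps to check whether it holds for injury.

1. Cross in a nuclear hemocyte reporter, so that detection requires no washes.
2. Collect injured discs, uninjured discs and a known recruiting condition, such as wing discs with Myc clones.
3. Fix for 30 minutes in 4% paraformaldehyde at room temperature. Your shorter fixation might contribute to cell loss, although its effect has not been separated from that of rough washing.
4. Mount some of each group after zero, one, two, three, four and five 10-minute washes in PBS with 0.1% Tween-20. Rotate gently, because force may matter as much as number and static soaking may not suffice.
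5. If you still need the antibody, also mount reporter discs after the full stain, tallying every wash and agitated incubation.
6. Plot hemocytes per disc against wash number. Pick a point, probably three or four washes, where uninjured counts are low and steady and the positive control keeps cells. Greater loss from uninjured discs is the contrast you want.
7. Run new larvae under that fixed protocol. Before believing a negative, consult the curve: high, scattered controls suggest underwashing, and a bare positive control suggests overwashing.
8. Measure hemocyte nuclear area, including on unwashed discs. Larger areas suggest flattening and provide a check independent of detachment.

Report wash-resistant hemocytes per disc, stating the number, length and agitation of washes. This does not measure adhesion directly or count every hemocyte touching the disc in life.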